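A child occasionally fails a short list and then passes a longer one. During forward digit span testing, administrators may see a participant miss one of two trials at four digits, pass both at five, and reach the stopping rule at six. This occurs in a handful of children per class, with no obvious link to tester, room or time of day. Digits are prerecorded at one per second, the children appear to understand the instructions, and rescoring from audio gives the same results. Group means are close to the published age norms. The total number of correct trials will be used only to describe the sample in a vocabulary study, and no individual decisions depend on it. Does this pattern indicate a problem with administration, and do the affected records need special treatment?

No, this is normal, and the records need no special treatment. The chance of recalling a list falls gradually with length, so a brief lapse can cost a child a four-digit trial even when five digits are within reach. That is one reason the test gives two trials at each length.

Your recorded presentation, consistent rescoring and agreement with the norms all suggest sound administration. Keep every child in and count correct trials as usual, with zero for the miss and full credit for both five-digit lists.

For the vocabulary paper, report the mean, standard deviation and range, along with the starting length and stopping rule. Label the score as total trials correct so that readers don't mistake it for the longest span.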